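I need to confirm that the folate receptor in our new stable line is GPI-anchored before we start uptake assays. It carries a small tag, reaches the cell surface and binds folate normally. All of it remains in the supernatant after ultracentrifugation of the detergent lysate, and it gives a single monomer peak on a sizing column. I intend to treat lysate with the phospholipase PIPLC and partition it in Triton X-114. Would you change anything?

Split the native lysate into matched tubes with and without PIPLC, because the enzyme-dependent shift is what identifies the anchor. After digestion, separate at 37°C and blot equal proportions of both phases. Look for loss of receptor from the detergent phase, using an endogenous anchored protein to confirm enzyme activity.

Aggregated proteins need guanidine treatment beforehand, followed by its removal, since they can remain aqueous despite carrying an anchor. Your receptor is functional, fully solubilized and monomeric, so that concern does not apply. Go ahead as planned.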